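The enzyme mix USER II has one job in a sequencing library: opening hairpin adapters so that the DNA can be amplified. It cuts free adapter well in ligation buffer, yet cuts little product in a finished, heated ligation. Some leftover probably inhibits it, though nobody knows which. Purifying first restores the cutting.

Now take blood plasma being digested with a protease. Small solutes in the plasma, possibly salts, hold back the measured cleavage, and dialysis relieves this. Diluting doesn't cure it, perhaps because the enzyme dose is reduced in step. In both cases, what arrives with the substrate matters.

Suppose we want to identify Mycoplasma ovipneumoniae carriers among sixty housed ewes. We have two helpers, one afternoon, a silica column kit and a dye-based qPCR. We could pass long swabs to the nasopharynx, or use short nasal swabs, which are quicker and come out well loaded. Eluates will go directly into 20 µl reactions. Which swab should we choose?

Notice that a loaded swab delivers much besides its target. Whenever an enzyme must work amid such cargo, it may fall short. Our polymerase stands where USER II and the protease stood, and nasal mucus, debris and host cells supply the cargo. Carriers would be recorded as uninfected.

The remedies don't transfer neatly, though. A column rescues the ligation, but doesn't reliably clear these extracts. And dilution can help us, because our enzyme dose stays fixed.

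Nasal extracts can be so inhibitory that diluting tenfold uncovers several times more positives, and still misses most carriers. So choose the nasopharynx, which is known to yield more target, about a fifth as much total DNA, and less inhibition. Pass the swab ventromedially, judging depth by the distance to the eye's inner corner. Run each extract neat and at 1:10, and accept either well with the correct melt peak.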